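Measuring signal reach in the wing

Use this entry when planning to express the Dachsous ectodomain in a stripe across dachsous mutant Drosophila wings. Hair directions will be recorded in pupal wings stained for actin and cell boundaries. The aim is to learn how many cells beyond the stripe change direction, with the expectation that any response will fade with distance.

1. Include tissue lacking Fat, and prepare both mutants with the driver alone and with driver plus construct. In mutant larval abdomen, weak distant shifts occur even without the binding partner, probably nonspecifically. That is a reason to check the wing before trusting its farthest altered hair.

2. Match backgrounds and count distance by cell outlines, because stock differences or misplaced cells could imitate a response.

3. Score blind at each distance, using (hairs toward the stripe − hairs away)/(all hairs), so that sideways hairs still count.

4. Examine adjacent cells first. The control should show no clear turning, and the experiment may not either, since in the adult abdomen even adjacent mutant cells do not respond.

5. Subtract each mutant's own baseline, as starting patterns can differ. Then try subtracting the control's change from the experiment's, with a confidence interval across animals. This assumes similar, additive nonspecific effects.

6. Report only the continuous run of cells that clearly exceed the control and turn with the cells between them and the stripe.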